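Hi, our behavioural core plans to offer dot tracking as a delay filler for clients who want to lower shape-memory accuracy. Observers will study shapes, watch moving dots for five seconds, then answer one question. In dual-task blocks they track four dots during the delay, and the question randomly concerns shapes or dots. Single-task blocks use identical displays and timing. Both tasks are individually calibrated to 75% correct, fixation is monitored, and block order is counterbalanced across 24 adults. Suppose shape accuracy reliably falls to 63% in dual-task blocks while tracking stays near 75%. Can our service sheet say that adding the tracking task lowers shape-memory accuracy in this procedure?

The way your sheet could most plausibly mislead is if the drop came from something other than tracking interfering with stored shapes. In dual-task blocks, observers know they may be asked about dots, so they might encode the shapes less thoroughly, favour tracking, or be less prepared for the shape question when it arrives. Tracking staying near 75% is compatible with that kind of prioritisation, and your design does not separate these explanations.

However, each of them is a consequence of adding the tracking task as you have implemented it. They would undermine a claim that tracking and shape memory share a storage resource, or that tracking erases memories during the delay. Your proposed sentence claims only that accuracy falls in this procedure, and a client who runs the same procedure will get the same combination of influences.

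What would threaten that sentence is a difference between blocks that is unrelated to the added task. Identical displays and timing rule out extra visual masking or a longer retention interval. Fixation monitoring deals with observers following the dots with their eyes, and counterbalancing prevents practice or fatigue from systematically favouring one condition. Imperfect calibration could shift the baseline, but the comparison with single-task blocks in the same people takes care of that. You have also stipulated that the fall is reliable, and 63% remains above chance even for a two-choice question, so there is no obvious floor problem.

So yes, there is little risk in saying that adding the tracking task lowers shape-memory accuracy in this procedure. You can go ahead with that wording and quote the fall from about 75% to 63% in your 24 adults.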